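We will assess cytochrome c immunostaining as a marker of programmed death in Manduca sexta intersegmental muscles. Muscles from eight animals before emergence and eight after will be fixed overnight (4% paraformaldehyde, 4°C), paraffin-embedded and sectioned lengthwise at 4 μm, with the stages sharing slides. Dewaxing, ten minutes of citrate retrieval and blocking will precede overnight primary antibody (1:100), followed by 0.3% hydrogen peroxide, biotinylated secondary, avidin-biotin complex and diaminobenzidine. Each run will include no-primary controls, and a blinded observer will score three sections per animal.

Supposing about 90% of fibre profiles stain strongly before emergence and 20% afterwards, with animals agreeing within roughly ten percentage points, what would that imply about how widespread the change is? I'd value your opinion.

Three 4 μm sections sample 12 μm of fibres that are roughly hundreds of micrometres thick, so a local patch could conceivably be mistaken for a general change. However, lengthwise sections survey long stretches of fibre, and each animal is cut independently. Patchiness sufficient to create a 70-point gap should produce large scatter between animals, whereas these agree within about ten points. Only consistently cutting different regions at the two stages would escape that argument, and nothing suggests this.

Endogenous biotin or residual peroxidase could add stage-dependent colour, but enough to mimic strong staining would show in the no-primary controls. Shared slides also equalise retrieval and development. Diaminobenzidine saturation could conceal modest declines, but would not manufacture this contrast.

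The result would imply a widespread, consistent loss of cytochrome c staining across the sampled muscles. Strongly stained profiles fall by about 70 percentage points, or roughly three quarters of their starting frequency, with a fifth remaining strong at that time. This fits a coordinated, tissue-wide death programme and supports the stain as a marker, although it does not by itself distinguish release from degradation of cytochrome c or count dead fibres.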